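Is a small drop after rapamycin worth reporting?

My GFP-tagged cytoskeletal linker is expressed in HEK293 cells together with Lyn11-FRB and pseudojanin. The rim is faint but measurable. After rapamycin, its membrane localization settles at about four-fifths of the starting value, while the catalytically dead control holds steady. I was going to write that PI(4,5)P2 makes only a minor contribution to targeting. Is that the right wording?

That drop could be nearly everything there was to lose. Define L = 100 × M/(M + C), using mean membrane and cytosol intensities. Even free GFP scores above zero, and total release leaves a normalized value of 100 × L(GFP)/L(baseline). If GFP scored 16 and your linker began at 20, you would finish at 80%.

So find out why the rim is faint. The anchor itself can displace a peripheral protein. Your dead control shares that handicap, and normalizing relabels whatever remains as 100%. Nobody knows how widespread this is, so compare raw L for linker only, linker plus Lyn11-FRB, and all components, keeping expression, DNA load and imaging time equal.

If the anchor lowers L, try less of it or another tether, then confirm that the rim recovers and rapamycin still releases a lipid reporter in other wells.

Before writing "minor," also express constitutive 5-phosphatase IV for around 14 hours without any anchor. Reduced localization relative to both inactive enzyme and linker alone supports PI(4,5)P2 dependence, though it doesn't prove direct binding.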